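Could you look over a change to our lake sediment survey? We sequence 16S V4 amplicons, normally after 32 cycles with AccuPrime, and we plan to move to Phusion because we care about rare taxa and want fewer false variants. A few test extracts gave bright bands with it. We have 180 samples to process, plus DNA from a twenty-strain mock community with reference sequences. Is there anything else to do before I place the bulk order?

Measure chimera formation before you order. Phusion's fidelity concerns wrong bases, which denoising cuts roughly tenfold anyway. False variants also arise when incomplete products prime on related templates, and software misses many of these chimeras. Phusion can make several times as many as AccuPrime, although the evidence is narrow and your conditions may change the ranking.

1. Amplify the mock and a few typical sediment extracts with both enzymes at 24, 28 and 32 cycles, then sequence them. Consider including KAPA HiFi, but watch for low yield and primer dimers.
2. Generate all two-parent chimeras of the mock references. Flag reads at least three bases closer to a chimera than to any single reference, and calculate 100 × flagged reads / total reads.
3. Calculate base errors on the unflagged reads, before and after denoising.
4. Check what fraction of flagged reads your usual caller catches, since a low removal rate can mean poor detection.
5. Choose on chimeras, denoised errors and usable yield, at the fewest cycles that give enough library.

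If you do switch, establish a new quality baseline.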